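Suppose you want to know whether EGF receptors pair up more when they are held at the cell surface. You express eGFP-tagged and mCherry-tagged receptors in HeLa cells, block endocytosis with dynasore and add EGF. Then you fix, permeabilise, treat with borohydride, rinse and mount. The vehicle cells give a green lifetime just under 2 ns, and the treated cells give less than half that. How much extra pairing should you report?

Report none yet, because dynasore itself glows green and red. It can outlast all that processing and spread through your mountant, dragging an apparent eGFP lifetime of 2 ns down to around 0.7 ns. You would read that as 65% FRET, when dimerisation might give you 10%.

Could you divide by a drug-treated donor-only control? That won't rescue you, since the drug's share of the photons changes with expression and donor quenching.

So test first. Take empty wells, untransfected cells and donor-only cells through to mounting, with drug or vehicle. Look at both channels before subtracting any background. If dynasore lights up the gaps between cells or shortens the donor-only lifetime, switch to something like dominant-negative dynamin. Where its light dominates, call FRET unmeasurable.

Then excite the donor with polarised light and check acceptor anisotropy. True transfer lowers it along with lifetime, whereas immobilised drug tends to push it up.

The evidence here is limited and comes from fixed cells, so let your own blanks decide.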